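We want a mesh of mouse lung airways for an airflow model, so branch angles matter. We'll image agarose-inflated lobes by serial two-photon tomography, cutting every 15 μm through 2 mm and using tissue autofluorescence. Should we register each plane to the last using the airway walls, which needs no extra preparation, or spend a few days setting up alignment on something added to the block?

Ask whether your alignment reference is independent of the shape being measured. When a feature changes position between successive images, either it runs obliquely or the frame has moved. An algorithm that sees only that feature cannot apportion the change, and its mistakes carry forward through the series.

Most of your airways will cross the planes obliquely, so matching their walls could erase real slope. Yet some correction may well be needed. Despite close agreement between one plane and the next, a stack can shear by up to a few hundred microns, principally along one axis, probably because cutting always loads the block from the same side. Branches would tip in that direction, and you would simulate flow through a smooth, convincing tree with the wrong angles.

Take the second route, and make the additions spherical, because a rod or thread could be tilted too. Disperse fluorescent agarose beads about 90 μm in diameter around the lobe, aiming at a few hundred per plane. Fit each cross-section's centre and uncertainty, and retain beads present in two or more physical sections. Solve for all plane offsets together, giving precise centres more weight and pinning one plane at zero. Remove those offsets in both x and y before you generate the mesh.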